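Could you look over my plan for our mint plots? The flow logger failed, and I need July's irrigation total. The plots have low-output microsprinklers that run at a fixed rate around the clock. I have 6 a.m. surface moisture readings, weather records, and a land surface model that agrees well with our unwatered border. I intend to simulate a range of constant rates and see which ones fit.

Your sprinklers never stop, so constant rates are appropriate. Trouble arises when real watering is pulsed, which can leave modeled soil wetter: 0.01 cm³/cm³ can shift estimates by 20% or more, and morning watering fitted as continuous can come out half too high despite excellent correlation. You have no such mismatch.

Go ahead with about 100 rates per 16–24-day window. Weight them by exp(−Σ(observed − simulated)²/(2σ²)), with σ your observation error standard deviation, normalize, and subtract rain from the weighted mean input. Evidence varies between models, so check that you recover a synthetic total.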